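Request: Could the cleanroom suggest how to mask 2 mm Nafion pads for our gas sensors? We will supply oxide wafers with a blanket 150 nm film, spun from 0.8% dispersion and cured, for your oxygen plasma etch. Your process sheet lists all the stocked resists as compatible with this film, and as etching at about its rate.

Reply: A coating cast from so much solvent raises the question of how deep it stands while wet. Liquid that drowns a mask probably dries into a connected layer over it, which is why Nafion liftoff is best started with 15–20 µm resist. That requires walls to be present during drying, however. Your Nafion will have dried on a flat wafer before any resist touches it, and the plasma will do the separating.

The mask therefore only has to outlast the etch. We will pattern our standard 1.5 µm resist on top, clear the exposed 150 nm with the normal overetch, and strip as usual.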